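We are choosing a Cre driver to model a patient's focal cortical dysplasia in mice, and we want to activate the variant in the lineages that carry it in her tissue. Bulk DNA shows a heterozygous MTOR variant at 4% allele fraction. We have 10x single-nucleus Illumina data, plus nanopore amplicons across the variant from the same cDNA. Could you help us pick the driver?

Your choice depends on trustworthy genotypes, and barcode matching plus consensus can call far more mutants than the 4–8% you should expect. Build a second, strict set that also requires each barcode and UMI pair to appear among Illumina reads assigned to MTOR. Identify carrier lineages and choose your driver from those calls alone, leaving sparsely genotyped types unresolved. Reserve barcode-only calls for expression comparisons within carrier types. If mutant microglia persist under strict calling, test DNA, ideally from single nuclei, before dismissing them, because labs disagree about whether microglia carry these variants.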